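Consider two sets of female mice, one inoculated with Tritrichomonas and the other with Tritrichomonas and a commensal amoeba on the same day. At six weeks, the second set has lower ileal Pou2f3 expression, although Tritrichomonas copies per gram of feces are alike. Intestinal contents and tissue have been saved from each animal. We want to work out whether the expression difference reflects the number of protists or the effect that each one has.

Start with how each number arises. Let B be cecal burden and F be fecal copies, and write F = sB, where s describes how strongly residents are represented in feces. Equal F implies equal B only if s is the same in both groups. Nothing guarantees that, since feces reflect shedding and may underrepresent protists associated with mucus. If B halves while s doubles, F does not move.

Tuft expression T tracks B, so approximate it as T = a + bB + cG, where G is 1 for co-infected mice and 0 otherwise. Substituting F for B lets an unseen fall in burden load onto c, where it resembles suppression or altered metabolism.

We must therefore measure B itself, by ribosomal DNA qPCR on each mouse's cecal contents. Ileal qPCR is too unreliable to replace it, and cecal succinate can stay high while T falls.

Now fit the equation, adding sex if males are included. Lower B with c near zero supports a burden explanation, while a clearly negative c suggests another mechanism. This model is a simplification resting on limited correlational evidence, so inspect the scatterplot too.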